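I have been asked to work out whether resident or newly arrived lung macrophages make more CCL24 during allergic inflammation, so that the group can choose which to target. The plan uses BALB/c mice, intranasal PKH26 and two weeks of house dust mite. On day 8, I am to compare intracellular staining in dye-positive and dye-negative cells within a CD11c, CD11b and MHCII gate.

My comparison depends on what lands in the "resident" group. Those three markers admit dendritic cells as well as interstitial macrophages, and cells gated as dendritic cells become briefly dye-positive in precisely this week. I could credit their chemokine level to resident macrophages. Clean monocytes and granulocytes would give me no warning, since they stay essentially negative anyway.

I need CD68 in the panel so I can keep the high cells and analyze the low ones separately. I also need dye-plus-saline and allergen-only mice on day 8 and again on day 11, with allergen-only lungs defining positivity. If the dendritic gate lights up, I'll try CD64 and MerTK and see whether the CCL24 result survives stricter gating.

What about "newly arrived"? Roughly a fifth of each macrophage compartment can be unlabeled from the outset, and dye can dilute. I'll add an early harvest to give alveolar and interstitial cells their own reference values.

I will compare CCL24 only within marker-defined macrophage compartments, and recommend a target from that analysis.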